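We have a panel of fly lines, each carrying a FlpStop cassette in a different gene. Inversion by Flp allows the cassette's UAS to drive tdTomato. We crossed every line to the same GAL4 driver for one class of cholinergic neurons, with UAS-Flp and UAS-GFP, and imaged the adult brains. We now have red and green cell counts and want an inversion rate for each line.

A driver-positive cell turns red only if its cassette inverts and the reporter is then expressed. Therefore:

Double-positive cells / GFP cells = P(inversion) × P(expression, given inversion).

The count is only a lower bound, because the last term can apparently reach zero where the host gene is silent, although that mechanism is unproven. Cholinergic Mi1 neurons mostly label with ChAT or Rdl insertions, yet stay dark with Gad1 or VGlut.

So predict each line from your neurons' expression of its host gene. Before rejecting a dark line, cross it to nSyb-GAL4 with UAS-Flp. Labelling elsewhere shows that the allele works.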